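Dear Mira,

Can identical treatment be unfair? Lung cells taken from donors need supporting fibroblasts in culture, but those same helpers make lung cells derived from stem cells lose their identity markers. Grow both with helpers, and the derived cells look poorer than they are. A condition chosen for one candidate has handicapped another.

That brings me to your schedule.

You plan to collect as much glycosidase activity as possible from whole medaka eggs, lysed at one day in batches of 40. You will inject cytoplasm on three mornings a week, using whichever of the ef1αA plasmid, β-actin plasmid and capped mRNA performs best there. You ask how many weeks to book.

Your constructs are the cell types, and your injection site is the inherited culture condition. It was chosen to get material into the embryo, whereas you harvest everything. You would find a near tie and book roughly three times the injections you need. Unlike the lung researchers, you want only output, so you need just the best pairing.

That pairing is the ef1αA Ds plasmid in yolk, which gives about 3.5 times its cytoplasmic activity. Neither alternative gains much there. Inject 2–4 nL containing 10 ng/µL plasmid and 100 ng/µL Ac transposase mRNA, and incubate at 28°C. About two thirds survive, so inject around 65 eggs per batch. Confirm the gain with your glycosidase in the first week, and book the rest from that yield.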